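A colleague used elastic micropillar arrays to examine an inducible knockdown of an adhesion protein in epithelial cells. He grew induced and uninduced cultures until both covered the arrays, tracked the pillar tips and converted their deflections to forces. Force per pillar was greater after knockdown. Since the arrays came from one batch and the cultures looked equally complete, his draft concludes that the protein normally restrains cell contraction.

The conclusion outruns the design. Whichever instrument reads the force, controls may relax severalfold on closing a sheet, so a knockdown that never changes could exceed them only after closure.

He should seed both groups to reach 80% and full coverage together, with equal induction time, in at least three independent repeats. Using cell-covered pillars, he should estimate the between-state difference in ln(knockdown force / control force), with a confidence interval, and plot absolute forces. If only controls decline, the finding is a missing drop at confluence. Precedent is sparse, so either outcome is possible.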